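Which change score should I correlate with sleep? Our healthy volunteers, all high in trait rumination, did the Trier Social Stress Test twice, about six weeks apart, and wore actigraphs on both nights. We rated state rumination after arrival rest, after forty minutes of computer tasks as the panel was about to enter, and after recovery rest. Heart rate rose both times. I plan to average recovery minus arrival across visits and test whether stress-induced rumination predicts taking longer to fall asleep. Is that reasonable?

Best answer: Before averaging, check whether rumination rose at each visit against both the arrival rating and the rating just before the panel.

On a second exposure, hardly anyone may reliably exceed their arrival score, even with a racing heart. Around a third of high ruminators may land reliably below it. That drop could happen during your computer tasks and conceal a later rise, so your predictor could mix settling down with responding to stress.

Divide each change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is scale reliability. Use the same divisor at both visits. Tally results above 1.96, below −1.96 and in between, remembering that noise gives about 2.5% per tail. Report both baselines, because only arrival matches recovery in following rest.

If visit two shows chance-level increases and no mean rise either way, base the sleep analysis on visit one. If only the later baseline reveals a rise, model the earlier drop and that rise separately. Evidence for this pattern is limited to one laboratory, so let your own ratings decide.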